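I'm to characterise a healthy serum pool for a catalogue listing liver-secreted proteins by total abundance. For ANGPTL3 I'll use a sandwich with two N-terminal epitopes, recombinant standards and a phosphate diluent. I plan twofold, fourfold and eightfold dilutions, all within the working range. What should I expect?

This assay adds several molecular forms together, which misleads whenever the sum is credited to only one of them. Serum ANGPTL3 appears to be mostly inactive monomer, so calling this reading "endothelial lipase inhibitor" would exaggerate the active trimers, however neatly the dilutions agreed.

The catalogue, though, asks for total abundance. Monomer is part of the quantity wanted, and counting it is correct. No claim about inhibition depends on my number.

I expect the measured concentration to halve at each step, giving similar values once I multiply by the dilution factors. I'll run the ordinary sandwich in duplicate, average the corrected values, and enter the result as total ANGPTL3 in ng/mL, stating which epitopes the assay recognises.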